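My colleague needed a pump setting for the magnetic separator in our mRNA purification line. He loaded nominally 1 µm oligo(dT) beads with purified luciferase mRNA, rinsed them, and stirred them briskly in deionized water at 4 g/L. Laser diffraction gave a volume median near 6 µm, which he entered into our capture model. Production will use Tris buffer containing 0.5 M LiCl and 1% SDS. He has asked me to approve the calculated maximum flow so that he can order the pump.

Sizing in water is customary because low salt should keep charged particles apart, but here it probably measured clusters that the production feed will lack. RNA-loaded oligo(dT) beads can clump within minutes in well-stirred water, while remaining near 1.1 µm in the salty SDS buffer. Clusters are captured more readily, so his flow could wash single beads, and their product, through the separator.

I would hold the order until he has repeated the measurement in production buffer. He should probe-sonicate the loaded beads, starting with one minute at about 50 kW/m³ for 0.4 L, then size them immediately and every five minutes under stirring. He should begin at the highest planned concentration and confirm single beads by microscopy.

The model should then be rerun with the single-bead diameter, and its flow limit verified on the separator while the feed is sized periodically. Any growth calls for renewed sonication, because it both lowers turbidity and improves capture. Binding capacity and RNA integrity need checking after that treatment. Real lysate and dilute washes need separate tests, since their behavior is uncertain.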